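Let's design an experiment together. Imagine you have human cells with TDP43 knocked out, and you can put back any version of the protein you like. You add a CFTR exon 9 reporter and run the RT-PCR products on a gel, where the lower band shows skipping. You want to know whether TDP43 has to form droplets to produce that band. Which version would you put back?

That lower band arises when TDP43 binds the transcript and promotes skipping, helped by its disordered tail. Two tryptophans in the tail contribute separately from making droplets. So if you replace every aromatic flanking the conserved helix, the band fades badly, at least partly because those tryptophans are gone, and you can't blame the droplets.

Change just the phenylalanines to serine, and visible condensation is blocked while splicing largely survives. That's the version to put back. Run it against wild type and a C-terminal deletion at matched expression, and measure endogenous cryptic exons beside your reporter.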